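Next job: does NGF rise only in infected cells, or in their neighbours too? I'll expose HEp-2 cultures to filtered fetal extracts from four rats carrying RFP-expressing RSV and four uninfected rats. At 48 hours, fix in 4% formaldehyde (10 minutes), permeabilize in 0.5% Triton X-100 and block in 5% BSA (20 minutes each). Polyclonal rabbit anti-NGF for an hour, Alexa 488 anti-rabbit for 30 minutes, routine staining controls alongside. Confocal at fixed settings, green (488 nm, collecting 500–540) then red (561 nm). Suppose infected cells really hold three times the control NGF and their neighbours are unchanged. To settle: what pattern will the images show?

Let's start with what this stain was built for: protein held inside adherent cultured cells. It needs a fixable antigen, antibody access and separable colours. HEp-2 monolayers suit it well. NGF is secreted, but its cellular pool, including precursor in the ER and Golgi, can be fixed, and RFP normally survives brief formaldehyde and Triton.

Could infection itself make cells look green? Red emission lies well beyond 500–540 nm, and we acquire the channels sequentially. Some RFPs have a green immature form, but it would have to rival the Alexa 488 stain to mimic a threefold rise. That is unlikely, and infected wells without primary antibody would reveal it. We might also worry about infected cells grabbing rabbit IgG, but RSV has no known Fc receptor like those of herpesviruses. With blocking and routine controls, ordinary stickiness is a poor candidate for such a large, selective difference.

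So, where the extracts establish infection, we expect red cells, including any syncytia, to show clearly brighter cytoplasmic green, probably strongest around the nuclei. Their mean intensity should be roughly three times control after background subtraction, provided the detector is unsaturated. Their RFP-negative neighbours should match the dimmer cells in control cultures, which show no red.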